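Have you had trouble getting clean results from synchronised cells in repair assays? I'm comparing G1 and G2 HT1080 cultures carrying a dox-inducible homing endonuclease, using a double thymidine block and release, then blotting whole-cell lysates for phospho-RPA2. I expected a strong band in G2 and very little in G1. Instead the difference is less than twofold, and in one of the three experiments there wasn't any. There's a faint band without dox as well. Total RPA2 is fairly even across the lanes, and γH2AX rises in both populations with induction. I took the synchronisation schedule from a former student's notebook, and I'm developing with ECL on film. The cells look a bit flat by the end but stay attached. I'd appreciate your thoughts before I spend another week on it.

My best bet is that your G1 sample contains S-phase cells. Double thymidine holds cells at the G1/S boundary and causes replication stress, which could explain both the weak contrast and the band without dox. Cells also keep cycling during induction.

Before repeating the blot, collect samples every two hours for about 16 hours after release and run EdU/DNA flow cytometry, including your usual dox window. Expect G2 at roughly 6 to 8 hours and G1 at around 12 to 14, though your line may differ.

The next suspect is nuclease leakiness. Compare parental and uninduced cells, with and without thymidine. A band in blocked parental cells implicates thymidine, while one confined to the nuclease line suggests leakiness, so try tetracycline-free serum.

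If your nuclease is I-PpoI, you may also be harvesting too late. G1 cells can resect rDNA after several hours, possibly because recutting makes breaks persist. The timing with dox is uncertain, so try 1, 2, 4 and 6 hours, and compare at the earliest time when γH2AX has risen in both populations and phospho-RPA2 in G2.

Film could also be compressing a real difference. Run a twofold dilution series of leftover lysate on a digital imager, normalising to total RPA2. Include a positive control treated with 1 µM camptothecin for an hour, since a few nuclease breaks may give little signal.

If synchrony is poor, try 1 µM palbociclib for 20 to 24 hours for G1, confirming the arrest. My fallback would be asynchronous cells, pre-extracted and stained for RPA foci, with EdU and DAPI to assign phase. That also avoids the prolonged arrest that probably explains the flattening.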